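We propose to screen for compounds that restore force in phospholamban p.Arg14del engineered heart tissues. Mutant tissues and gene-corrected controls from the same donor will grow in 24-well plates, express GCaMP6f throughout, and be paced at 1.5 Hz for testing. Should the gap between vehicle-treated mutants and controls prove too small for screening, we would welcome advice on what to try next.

Review: Most readers would blame differences in genetic background, but your gene-corrected control answers that.

I would look at the reporter that every group carries. Anything that acts on living cells while labelling them can bring unlike groups closer together. In Pseudomonas, inducing a fluorescent label with arabinose can curb secretion, for reasons unknown, so normal bacteria come to resemble secretion-deficient mutants.

Your reporter binds Ca²⁺ for weeks in a disease of Ca²⁺ handling, and here it is mainly the mutant that moves. You could discard a good screening model because its vehicle group was already medicated.

Sustained GCaMP6f can strengthen these mutants, probably by limiting Ca²⁺-driven injury, and slightly weaken controls, hiding over half the deficit. The size in your line needs measuring. Before changing anything else, compare untransduced, empty-vector and sensor tissues from both genotypes, eight of each per batch, at matched vector doses. Post deflection needs no fluorescence. If the sensor is responsible, the gap should widen in both arms lacking it. In that case, screen for force in untransduced tissues.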